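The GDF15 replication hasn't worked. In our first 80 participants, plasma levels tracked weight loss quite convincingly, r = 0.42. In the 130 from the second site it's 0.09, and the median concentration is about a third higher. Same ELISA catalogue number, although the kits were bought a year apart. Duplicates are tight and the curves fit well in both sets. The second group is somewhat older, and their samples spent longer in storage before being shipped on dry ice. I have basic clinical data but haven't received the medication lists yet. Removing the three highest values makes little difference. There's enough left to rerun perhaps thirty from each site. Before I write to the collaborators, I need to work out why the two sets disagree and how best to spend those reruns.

My best bet is that the first estimate was optimistic and that differences between the cohorts weaken the association further. The 95% intervals are roughly 0.22 to 0.59 and −0.08 to 0.26, and the correlations differ at about p = 0.01, so chance alone is a stretch unless GDF15 was picked from several candidates. The higher median may be a separate issue, since uniform rescaling cannot change r.

1. Population differences come first. Age, poor renal function, smoking and especially metformin raise GDF15. Model weight loss against log GDF15, with age, sex, baseline weight, eGFR, diabetes, site and a site-by-GDF15 interaction. Diabetes can stand in for metformin for now.
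2. The outcome may differ. Compare follow-up, sampling time and the spread of weight loss, because a narrow range shrinks r. Plot both sites and compare slopes.
3. Kit lots could explain the higher median, even with tight duplicates and good curves. Compare any shared controls.
4. Handling is less likely, as GDF15 is fairly stable, but check tube type and plot concentration against storage time within each site.

Do those analyses first, then rerun thirty per site, chosen across each concentration range without regard to weight loss. Use one lot, blinded duplicates and both sites mixed on each of two plates, with a shared plasma pool. Compare new with original values by Deming regression for each site. Sixty samples can test assay agreement, but are too few to retest the association.

If the gap closes and rankings hold, it was calibration, and you can bridge the datasets, though the replication remains negative. If the gap persists, it lies in the participants or samples. If rankings scramble, that site's measurements need repeating.

Ask the collaborators now for medication lists, processing records and their definition of weight loss. If nothing explains the difference, report both estimates as an association that did not replicate.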